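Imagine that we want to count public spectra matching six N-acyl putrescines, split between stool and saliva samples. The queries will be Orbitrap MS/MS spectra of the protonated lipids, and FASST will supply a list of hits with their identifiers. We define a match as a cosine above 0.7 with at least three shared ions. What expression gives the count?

Each row arises because the fast search accepted a pair of spectra. For such lipids and spectra, most accepted pairs fail 0.7 on raw data, so the row total N overstates raw-spectrum matches.

Rescoring every pair through the GNPS spectrum resolver, at the search settings, divides the rows into P that meet our definition, F that fail it, and U that cannot be retrieved. Hence P = N − F − U.

Report N, P and U for stool and saliva, see whether filtering changes their comparison, and take P as the count.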